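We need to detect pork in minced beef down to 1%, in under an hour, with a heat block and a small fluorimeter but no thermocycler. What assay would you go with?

I'd use RPA followed by Cas12a detection of a pig mitochondrial target such as cytochrome b. It runs at one temperature, takes about 45 minutes and should comfortably detect 1%. Choose published primers and a guide already tested against beef.

1. Homogenise a generous sample, ideally 25 g or more, because pork is unevenly distributed in mince.
2. Heat about 50 mg in 500 µL of 25 mM NaOH with 0.2 mM EDTA at 95 °C for 5 to 10 minutes. Neutralise with an equal volume of 40 mM Tris-HCl and dilute tenfold, avoiding the fat.
3. Amplify 2 µL by RPA with about 480 nM of each primer at 37 to 39 °C for 15 to 20 minutes, adding magnesium acetate last.
4. Add 2 µL of product to 18 µL of detection mix, giving 50 nM LbCas12a, 60 nM crRNA and 500 nM quenched FAM ssDNA reporter. Read after 10 minutes at 37 °C.

Include pure beef, 1% pork in beef and an extraction blank each time. Open amplified tubes well away from the setup area, since carryover is the main risk. Treat results as presence or absence, because even grinder residue can test positive, and send consequential positives for qPCR.

Fluorescent LAMP at 65 °C for 30 minutes is better if you want cheaper, closed-tube testing. For occasional checks, a commercial pork antibody strip rated to 1% is simplest.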